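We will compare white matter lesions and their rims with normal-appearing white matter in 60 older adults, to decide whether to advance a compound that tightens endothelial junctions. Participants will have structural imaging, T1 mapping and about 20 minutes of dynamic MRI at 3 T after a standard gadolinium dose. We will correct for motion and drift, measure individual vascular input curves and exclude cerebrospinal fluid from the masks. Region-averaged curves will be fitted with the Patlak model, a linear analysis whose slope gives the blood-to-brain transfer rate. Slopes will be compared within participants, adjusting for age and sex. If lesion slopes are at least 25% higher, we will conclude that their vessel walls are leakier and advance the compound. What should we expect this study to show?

The scanner records a small signal change, which T1 mapping converts to gadolinium concentration and the Patlak fit converts to transfer per volume of tissue. The decision, however, concerns the leakiness of the vessel wall itself.

Leakage this slow makes drift a concern, but drift correction, regional averaging and comparison within participants all help. T1 mapping handles the longer relaxation times of lesions, and masking limits contamination from cerebrospinal fluid. Could low blood flow restrict delivery? Transfer rates are around 0.0001 to 0.001 per minute, against plasma flow near 0.1 per minute. At most about 1% is extracted, so even halving flow would barely alter the slope.

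In that regime, though, the slope equals wall permeability multiplied by vessel surface area per volume of tissue. Reading it as permeability assumes that the regions contain similar amounts of perfused vessel wall. White matter lesions commonly have fewer perfused capillaries, and rims may differ again, although laboratories disagree on whether plasma volume in these regions is lower or higher. If a lesion had 30% less surface and walls 50% leakier, its slope ratio would be 0.7 times 1.5, or 1.05, well short of the threshold. Its walls would need to be nearly 80% leakier to pass. Neither pairing nor adjusting for age and sex removes this difference between tissues.

The Patlak intercept offers some help because it estimates plasma volume. It is an imperfect proxy, since surface per unit of vessel volume also depends on radius, but it comes from the same fit.

My forecast is a substantial risk that lesion slopes will be only modestly higher, similar or even lower despite leakier walls, so the compound could be dropped wrongly. I am confident of the ambiguity, but much less sure of its size. A 25% excess would support leakiness if vascularity is no greater, whereas a miss would not exclude it. I would therefore base the decision on slopes together with their ratio to plasma volume, treating a flat slope with reduced plasma volume as inconclusive.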